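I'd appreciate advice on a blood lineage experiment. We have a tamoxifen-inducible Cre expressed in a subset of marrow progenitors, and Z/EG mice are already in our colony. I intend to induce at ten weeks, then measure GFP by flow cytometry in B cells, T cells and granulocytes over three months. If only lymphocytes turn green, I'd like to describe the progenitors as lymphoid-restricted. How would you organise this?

What catches my eye is that Z/EG must recombine in an adult. It usually labels nearly all blood cells after early Cre, yet labels fewer granulocytes than ROSA26-YFP with the later-acting LysM-Cre. It can remain methylated and unrecombined in cells exposed to Cre. With your driver, that is a risk to test for, as it could mimic lymphoid restriction.

Readout deserves attention as well. In the noses of four-week-old P0-Cre mice, native CAG-CAT-EGFP misses receptor neurons seen by amplified ROSA26-lacZ staining, for reasons that remain unsettled. Reporter comparisons don't come out alike in every lab, so make your own.

1. Cross your driver to ROSA26-YFP as a parallel cohort. This matters most. Match the tamoxifen schedule, sampling dates and lineage markers.
2. Set gates with identically handled Cre-negative blood, and collect enough granulocytes to see a small labelled fraction.
3. In several mice from each line, compare native fluorescence with intracellular anti-GFP staining, which also recognises YFP. Adopt the antibody if it reveals clearly more cells. Agreement doesn't exclude partial silencing.
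4. Use germline or early ubiquitous Cre to confirm that each reporter is visible in nearly all granulocytes at the ages you'll sample. This shows that a recombined allele can be read, and leaves adult recombination untested.
5. Test that separately, for example by inducing a broadly expressed CreER at ten weeks and scoring marrow progenitors and their granulocyte progeny with both reporters.
6. Don't use an unrecombined Z/EG band on PCR as proof that cells never saw Cre. An allele that resisted recombination gives the same band.

If either reporter labels granulocytes, drop the claim that labelling is confined to lymphocytes. Describe the progenitors as lymphoid-restricted under your conditions only if well-sampled granulocytes are also negative with a ROSA26 reporter that passes both controls.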